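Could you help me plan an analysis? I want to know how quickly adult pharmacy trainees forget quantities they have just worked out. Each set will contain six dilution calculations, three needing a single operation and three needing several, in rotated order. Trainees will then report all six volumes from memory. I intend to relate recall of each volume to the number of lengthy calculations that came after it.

Start by checking whether a lengthy calculation makes its own result harder to remember. Children aged 7 to 11 show that cost with self-paced sums. It may not carry over to adults doing dilutions, but your design would be vulnerable. With three of each kind per set, volumes followed by more lengthy calculations tend to come from quick ones, which could hide forgetting.

1. Score recall against the volume the trainee actually calculated.
2. Record each volume's position, its own calculation length and the number of lengthy calculations after it.
3. Compare lengthy and quick calculations in sixth place. Later work cannot explain a deficit there, although the earlier calculations also differ. Finding none does not clear the other five places.
4. Fit a logistic model of recall on position, own length and later lengthy calculations, allowing for differences between trainees.
5. Refit without own length. If the forgetting estimate shrinks, that suggests masking.

Report the own-length effect separately, and take your forgetting estimate from the model that includes it.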